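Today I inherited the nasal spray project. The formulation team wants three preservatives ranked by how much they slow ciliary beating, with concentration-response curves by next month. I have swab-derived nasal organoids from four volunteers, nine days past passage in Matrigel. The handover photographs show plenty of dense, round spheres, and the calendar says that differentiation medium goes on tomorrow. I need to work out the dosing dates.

I cannot measure slowing without reliable baseline beating, and those dense spheres worry me. Nasal organoids usually stay solid where lung ones would be hollow. Their cilia should face inward and probably need a cavity, so following the calendar could leave me fitting curves to a few unrepresentative survivors of my own selection.

I will make tomorrow day 0, take photographs and feed Advanced DMEM/F-12 with just HEPES, GlutaMAX and penicillin/streptomycin at 1% each. Growth factors and inhibitors, including DAPT, stay out. I will refeed on day 2. On day 4, I should see more hollow organoids and larger lumens. Then I can start complete PneumaCult-ALI with 10 µM DAPT, changed every other day.

Beating should appear over days 10–14, so I will dose on day 14, after scoring the beating fraction across all organoids.

This has not worked uniformly in other labs, so I will keep one directly switched well per volunteer as a check. The pretreatment's effect on beat frequency is also unknown, which means every preservative and vehicle well must receive it identically.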